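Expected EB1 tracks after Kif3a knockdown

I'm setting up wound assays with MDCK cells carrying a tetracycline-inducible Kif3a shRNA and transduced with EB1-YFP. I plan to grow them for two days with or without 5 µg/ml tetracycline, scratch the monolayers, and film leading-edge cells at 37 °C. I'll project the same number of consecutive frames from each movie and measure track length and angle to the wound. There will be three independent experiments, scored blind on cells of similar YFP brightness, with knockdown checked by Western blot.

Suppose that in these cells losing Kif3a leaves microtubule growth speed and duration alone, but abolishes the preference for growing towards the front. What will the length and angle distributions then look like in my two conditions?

Only the knockdown cells receive tetracycline, so any effect of the drug would be folded into the comparison. However, 5 µg/ml is roughly 10 µM, an ordinary induction dose, and tetracycline is not a tubulin poison. It can dampen mitochondrial translation, but to alter these tracks it would have to disturb polymerisation or erase front-to-back polarity, which is unlikely after two days in well-fed MDCK cells.

The length distributions should therefore overlap, with similar medians and spreads. A projected EB1 track is as long as the growth speed multiplied by the time the comet grows within your window. Speed and duration are unchanged, and equal frame counts at the same interval give equal windows.

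The angles will differ. Taking 0° as growth straight towards the wound, uninduced cells will show a peak around 0°, whereas knockdown cells will give a broad, roughly flat distribution, with fewer tracks heading forwards. On rose plots, expect a forward-pointing fan without tetracycline and a much more even spread with it.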